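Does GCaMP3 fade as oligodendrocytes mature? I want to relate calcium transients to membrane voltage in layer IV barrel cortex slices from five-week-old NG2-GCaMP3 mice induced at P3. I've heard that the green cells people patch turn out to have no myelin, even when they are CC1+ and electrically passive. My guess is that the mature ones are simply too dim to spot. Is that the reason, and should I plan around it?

Plan around it, yes. In one line of this kind, and possibly others, fluorescent cells with linear I–V curves and CC1+/NG2− staining lack myelin basic protein (MBP). That holds at three months as well as one.

Your explanation has not been established, though. The signal is said to weaken with maturation, but there may just be few labeled myelinating cells.

To choose your next move, stain fixed sections of matching age, region and induction with anti-GFP, CC1 and anti-MBP. Look for GFP+/CC1+ cells joined to MBP+ sheaths. If they are plentiful while your patched cells lack MBP, you are missing them at the rig, and a reporter verified to stay bright in mature cells is worth trying first. If they are scarce, try a label independent of this line.

Meanwhile, fill every recorded cell with biocytin and stain for MBP, accepting negatives only where myelin at that depth stains. Save "myelinating" for cells with MBP+ sheaths. Present your calcium–voltage relationship as that of putative differentiating oligodendrocytes chosen by live fluorescence.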